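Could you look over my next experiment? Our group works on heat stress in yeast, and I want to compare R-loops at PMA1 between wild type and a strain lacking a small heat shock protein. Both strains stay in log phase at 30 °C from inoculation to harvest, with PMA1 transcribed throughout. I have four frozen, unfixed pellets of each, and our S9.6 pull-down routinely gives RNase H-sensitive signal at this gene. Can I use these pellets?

Yes, go ahead with ordinary DRIP. I would hesitate if you were following a gene switched on minutes before harvest. Such hybrids can go undetected, probably because they come apart during extraction, and I would then crosslink the cells and immunoprecipitate tagged RNase H1. Your cultures undergo no shift, however, and you are measuring a constitutive gene whose hybrids you already recover.

Extract nucleic acids gently from all eight pellets in one session, leaving out RNase A. Digest with restriction enzymes that cut outside your amplicons. Divide each digest, treat one half with RNase H and mock-treat the other. Save an input from each half, then precipitate equal amounts with S9.6.

Run qPCR for PMA1 and a hybrid-poor intergenic site, and express recovery as percent input. The PMA1 signal should exceed the intergenic signal and collapse after RNase H treatment. Compare the strains using each independent culture as one replicate. Check PMA1 expression too, since a difference in transcription could account for a difference in hybrids.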